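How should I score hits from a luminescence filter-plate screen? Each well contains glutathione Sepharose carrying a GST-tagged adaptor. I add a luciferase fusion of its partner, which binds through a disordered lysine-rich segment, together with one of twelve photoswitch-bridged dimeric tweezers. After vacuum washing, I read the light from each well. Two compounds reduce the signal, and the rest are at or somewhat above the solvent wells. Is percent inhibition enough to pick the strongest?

Not yet, because your plate is still a Sepharose pull-down. These tweezers can adsorb to that resin, lowering their free concentration or anchoring the luciferase fusion. Your ten negatives could include the best inhibitor. Published support is slim, so try wells with bare resin, fusion and each compound. Lasting yellow colour or extra retained signal invalidates that compound's plate result.

Rescreen all twelve by fluorescence anisotropy without resin:

1. Combine 50 nM dye-labelled segment peptide with 20 µM compound, keeping light states separate. Do this before adding adaptor, as an existing tight complex may not come apart.
2. Titrate adaptor to saturation at constant peptide and compound concentrations. Run a solvent series too.
3. Fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F). Here r0 and rmax are free and bound anisotropies, F and x are total peptide and adaptor, and S = F + x + KD.
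4. Score each compound by its fold increase in KD.

Check for quenching and aggregation, and don't force an order on curves that never level off.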